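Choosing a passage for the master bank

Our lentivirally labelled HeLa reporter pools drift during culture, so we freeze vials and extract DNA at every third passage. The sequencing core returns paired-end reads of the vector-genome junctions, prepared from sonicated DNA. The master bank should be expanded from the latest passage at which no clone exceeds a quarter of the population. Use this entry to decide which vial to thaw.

1. Align with BWA-MEM, filtering on mapping quality and three exactly matching genomic bases after the vector. A 95% BLAT identity cutoff can erase a dominant clone, because its reads share any local reference mismatch.
2. Divide each site's distinct linker unique molecular identifiers (UMIs) by the all-site total. Lacking UMIs, check reads, allowing for PCR bias. Large clones exhaust shear lengths and look smaller even after correction.
3. Test the filters on clones of known copy number before choosing a passage, since evidence for these failures comes from one cell line.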